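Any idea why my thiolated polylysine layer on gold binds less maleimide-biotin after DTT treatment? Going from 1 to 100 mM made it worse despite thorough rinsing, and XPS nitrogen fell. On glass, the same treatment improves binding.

DTT is most likely stripping your polylysine off the gold. It is a small dithiol that competes for the same surface sites as the polymer's anchoring thiols. That explains the worsening with concentration and the nitrogen loss, and rinsing can't help because DTT is chemisorbed. On glass, the polymer is held electrostatically, so DTT simply reduces disulfides and frees more thiols.

Start with a fresh layer and switch to TCEP, which has no thiol. Try 1 mM for 15 minutes at room temperature near pH 7, neutralizing it if you have the hydrochloride. Rinse well, because TCEP also reacts with maleimides. Then immediately add freshly dissolved maleimide-biotin at 0.1 to 0.5 mM for an hour in degassed buffer at pH 6.5 to 7 with 1 mM EDTA.

To confirm, compare buffer-only, DTT-treated and TCEP-treated chips, measuring the nitrogen-to-gold ratio before biotinylation, since the label adds nitrogen. Retained nitrogen and better binding with TCEP would settle it. If buffer alone gives enough binding, skip reduction altogether.

If TCEP also costs you polymer, there are three good alternatives:

- Reduce the polymer in solution, desalt it thoroughly and adsorb it straight away, so the gold never sees reductant. This is the smallest change.
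- Biotinylate a fraction of the thiols in solution, perhaps a quarter, and leave the rest for anchoring. This is better if the gold is consuming most of your free thiols.
- Couple the polymer through its amines to an EDC/NHS-activated mercaptoundecanoic acid monolayer. Choose this if later steps require reductant, since a packed long-chain monolayer resists exchange much better.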